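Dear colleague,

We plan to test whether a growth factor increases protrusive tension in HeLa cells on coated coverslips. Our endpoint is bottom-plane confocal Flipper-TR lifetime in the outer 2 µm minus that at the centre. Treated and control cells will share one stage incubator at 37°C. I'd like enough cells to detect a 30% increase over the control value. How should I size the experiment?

Dear colleague,

Temperature differences would be most people's concern, but your shared incubator covers that. What troubles me is that the endpoint samples a junction between structures, where signal from one is easily booked to the other. In epithelial delivery assays, fluorescent cells perched on the sheet get counted as members, so delivery can seem to occur when the sheet received nothing.

Your equivalent is probably the unattached membrane climbing through the slice at the outline. Your control value will overstate protrusive tension, so 30% of it is too large a target, and you could miss a real response with too few cells.

On glass, adhered membrane reads about 0.25 ns below free membrane, and even motionless or retracting edges have a 1–2 µm rim of high lifetime. Protrusion shows as a roughly linear decline over about 10 µm, which will be fairly weak in HeLa.

Run a pilot on matched micropatterns, including cells from each condition arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Bin to at least 10 µm and subtract the arrested profiles. Then calculate your sample size from the remaining slope beyond the rim and its variation among cells and days.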